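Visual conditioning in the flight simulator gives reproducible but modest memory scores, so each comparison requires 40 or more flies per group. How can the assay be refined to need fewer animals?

Try raising the score first, because the required sample size falls with the square of the effect. With a standard deviation of 0.4, detecting a difference of 0.25 takes about 41 flies per group at 80% power, whereas 0.35 takes about 22. I would work in this order:

- Optimize the stimuli in wild type. Choose a pair with little spontaneous bias, and vary size and elevation. On black, start 10 to 20 degrees above eye level (20 for colored bars), since lower patterns can be distinguished yet poorly remembered. This does not carry over to white and may vary between rigs, so choose by the heat-off score. For shapes, a clear difference in vertical center of gravity works well, though on white, bars straddling eye level can create an overwhelming bias toward the lower one. For colors, try illuminating the whole arena. Combining color and pattern is an option if the specific cue does not matter.

- Titrate the heat. Use the lowest power giving prompt escape and training scores of about 0.6 or better, since excess heat disrupts flight. Keep training in closed loop, which teaches better than passive exposure, and start with four two-minute blocks.

- Standardize the preparation. Use one sex, aged two to four days, from uncrowded cultures, rested overnight after tethering with sugar and water. Set height and head pitch with a jig, since both shift the patterns on the eye, and check torque zero for every fly.

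- Measure each fly better. Record four minutes of pretest and use that preference as a covariate, since simple subtraction can add noise. Average two test blocks only if memory persists through both.

- Remove variation between days. Interleave genotypes, counterbalance the punished cue, and include both day and cue in the model. Set exclusions for poor flight in advance.

- Spend animals efficiently. Share one concurrent control among several mutants, and plan an interim analysis with proper stopping boundaries.

Before using new flies, reanalyze your existing records to find which test window and baseline adjustment give the best ratio of effect to scatter. Fix those choices, then confirm them on a fresh batch. Around 20 to 25 per group is a reasonable target for complete memory loss, but partial defects may still need 40 or more.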